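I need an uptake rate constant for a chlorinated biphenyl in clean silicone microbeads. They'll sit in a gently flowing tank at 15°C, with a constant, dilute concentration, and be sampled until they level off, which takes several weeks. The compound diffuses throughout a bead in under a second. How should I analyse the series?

Choosing a curve fixes a shape in advance, and a wrong shape distorts the numbers fitted within it. Memory researchers who preset how many spots attract remembered dot positions, for instance, can end up misplacing those spots. With plastics, the usual worry is an early surge while diffusion layers build inside the polymer, which inflates the constant of an exponential starting at zero.

That requires an interior slow enough to sustain a concentration gradient. Yours evens out within a second, while filling takes weeks. Each bead is effectively a well-mixed compartment supplied slowly from the water, which is just what first-order kinetics describes.

Use the ordinary fit, q = qe[1 − exp(−kt)], through the origin. Spread samples over the rise and plateau, and report k, with the uptake constant ku = k·qe/Cw, expressing uptake and water concentration Cw per unit mass.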